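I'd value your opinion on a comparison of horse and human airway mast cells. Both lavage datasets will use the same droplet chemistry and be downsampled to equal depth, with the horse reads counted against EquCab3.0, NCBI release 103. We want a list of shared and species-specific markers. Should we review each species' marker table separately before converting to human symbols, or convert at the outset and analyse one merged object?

Most people would ask about technical differences in detection, but matched chemistry and depth deal with the main ones.

Consider instead that merging by symbol assumes that one name means one gene in both tables. Less polished annotations sometimes break that assumption. When a locus bears another gene's legitimate name, the join succeeds without warning and creates two false differences: the real gene seems lost, and the unrelated one seems gained.

Horse tryptase, TPSAB1/TPSB2, appears to be such a case, carrying the symbol RET in this annotation. After an immediate merge, you would probably find that horse mast cells lack tryptase and express a receptor tyrosine kinase instead. That could easily become your headline species difference.

So review separately first. Locate the horse mast cells using MS4A2, FCER1A, LTC4S, HPGDS and GATA2, and sort their markers by fold change. If tryptase is missing, examine the names that make little biological sense, starting with RET. Translate its coding sequence from your own reference and align it with the human tryptases. You are looking for strong homology, an intact catalytic triad of histidine, aspartate and serine, and roughly 275 residues where the kinase would have 1,100. Check also that its expression coincides with MS4A2 and FCER1A.

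If these agree, correct the mapping before conversion. The evidence is strong but indirect, and cannot tell TPSAB1 from TPSB2, so compare the horse feature with the two human genes together and report it as "tryptase (annotated as RET)".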